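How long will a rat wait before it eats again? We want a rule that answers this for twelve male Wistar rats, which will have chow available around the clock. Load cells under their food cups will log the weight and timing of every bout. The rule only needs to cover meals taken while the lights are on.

Bouts add food and the gut empties between them. Model emptying as dx/dt = −k√x, where x is gut fullness. Integrating across each gap since eating stopped gives:

x_start = max(0, √x_previous_end − k × gap/2)²

x_end = x_start + grams eaten

Start at zero after a long pause, using grams, seconds and k = 0.00055. In freely fed male Wistars eating daytime chow, fullness predicts waits better than the satiety ratio (first interval divided by first meal size), though scatter stays wide. Pool the rats and fit interval = a + b × fullness at meal end.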